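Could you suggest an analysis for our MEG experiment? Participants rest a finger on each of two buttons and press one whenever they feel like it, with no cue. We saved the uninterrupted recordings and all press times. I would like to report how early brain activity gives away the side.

Take past-only windows at regular times, ignoring when presses occur. Label them left, right or nothing within several horizons, keeping natural frequencies. Report horizons where MEG lowers held-out log loss for side against a model without it.

Press-aligned accuracy can rise early even when nothing is forecastable, with a lead that reflects the signal's relaxation time. Permuting labels won't catch that. Compare any aligned curve against simulated activity with matching dynamics, where an independent, rate-matched gate releases presses from side-associated states. This advice comes from simple models and awaits validation on recordings.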